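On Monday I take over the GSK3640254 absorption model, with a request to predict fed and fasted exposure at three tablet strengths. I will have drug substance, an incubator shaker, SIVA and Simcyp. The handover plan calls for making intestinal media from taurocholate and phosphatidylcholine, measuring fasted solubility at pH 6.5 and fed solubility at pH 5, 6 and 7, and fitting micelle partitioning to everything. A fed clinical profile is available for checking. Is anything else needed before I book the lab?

The ingredient list has no oleic acid or cholesterol, and with this drug that matters more than anything else in the plan. Fasted medium dissolves only about half as much once oleic acid is present. If I use coefficients from the plain recipes, my fasted exposure will be too generous and my food effect too modest. Most likely the plain media credit the micelles with too much drug. The clinical profile can't warn me, since either recipe leads to a similar fed prediction.

So my first task is to order both lipids. Taurocholate can stay, because a bile salt blend shows the same solubility pattern.

For the fasted medium, I'll combine 3 mM taurocholate with 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and set it to pH 6.5. For the fed medium, I'll raise these to 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, and set it near pH 5. I'll shake each with excess solid for 24 hours at 37 °C, separate the solid, and assay what has dissolved.

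Next comes SIVA, where I must drop the idea of fitting everything. Together, the two lipids push fed solubility down severalfold near pH 5 and up severalfold at pH 6–7. Mixing recipes and pH values would leave me with one predicted fed solubility for all those unlike conditions. I'll give the fit just my two supplemented values and obtain one neutral and one ionized coefficient to serve both states. Any plain-media pair gets a separate file.

Before moving to Simcyp, I'll see whether the fitted fasted solubility sits above what I measured, as a high fed value near pH 5 might drag it up.

My report will need to say that even these coefficients don't track fed solubility as pH changes. They do predict fasted exposure better, so I'm booking the lab for supplemented media and running all three strengths from that fit.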